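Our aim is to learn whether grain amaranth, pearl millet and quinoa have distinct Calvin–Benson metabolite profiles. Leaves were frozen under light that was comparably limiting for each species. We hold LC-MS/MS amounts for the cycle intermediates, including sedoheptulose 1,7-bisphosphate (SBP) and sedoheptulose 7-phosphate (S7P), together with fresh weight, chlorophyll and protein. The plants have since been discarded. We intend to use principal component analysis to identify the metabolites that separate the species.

Every analysis will be run twice, once with SBP and once without it. In maize and cassava, much of the SBP peak fails to take up carbon from ¹³CO₂, so it represents either idle SBP or an indistinguishable compound. Standards cannot detect this. Our species are unchecked, and a single ordination might separate them on material unrelated to the cycle.

1. We will express amounts per fresh weight, chlorophyll and protein, and as carbon shares. A share is amount times carbon number, divided by that product summed over the measured intermediates.
2. We will then remove SBP and its ratios, recalculate the shares and repeat each ordination.
3. Only separations present in both versions will count as findings.
4. SBP:S7P will be listed as unvalidated, since no normalisation repairs it.

Any separation that depends on SBP will require new plants, fed ¹³CO₂ over an hour-long time course. We would multiply each species' SBP by one minus its wholly unlabelled plateau fraction, corrected for natural abundance, and reanalyse that estimated active pool.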